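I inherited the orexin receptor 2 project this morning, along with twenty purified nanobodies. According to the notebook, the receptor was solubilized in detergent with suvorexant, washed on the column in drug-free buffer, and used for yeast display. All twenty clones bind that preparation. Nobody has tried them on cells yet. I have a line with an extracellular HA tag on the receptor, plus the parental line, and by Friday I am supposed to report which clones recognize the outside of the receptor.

My first instinct is one stain in plain buffer, but what would a blank well mean? The epitope could be cytoplasmic, or the clone could bind outside and need a drug in the pocket. The column wash does not exclude that, since suvorexant may have lingered or detergent may have favored a different conformation.

So every clone gets vehicle and suvorexant itself, whatever else I have to cut. I will also include orexin A and two dissimilar antagonists, because a clone can depend on a drug it never encountered.

I will give cells 10 µM ligand for 30 minutes at 4°C, then an equal volume of nanobody for an hour at 250 nM final. The remaining 5 µM gives about 99% occupancy or better if Kd is at most 50 nM, and weaker ligands will need more. Ligand stays in every buffer through acquisition.

I will gate on HA and count fivefold over identically treated parental cells, in any condition, as a hit. Drug-dependent hits get titrated with and without drug. Anything blank throughout stays unassigned until I stain permeabilized cells.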